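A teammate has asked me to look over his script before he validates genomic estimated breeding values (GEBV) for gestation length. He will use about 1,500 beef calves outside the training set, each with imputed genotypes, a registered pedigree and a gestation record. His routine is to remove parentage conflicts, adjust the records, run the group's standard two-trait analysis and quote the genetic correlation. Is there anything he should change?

Most people would start by fixing the GEBV residual variance and covariance near zero, and he should remove any such constraint from the script. It assumes complete heritability, yet GEBV from imputed genotypes in pedigree-recorded beef cattle can show a heritability of only about 0.4. A constrained run cannot reveal this. He should estimate the GEBV residual variance by bivariate REML, along with the residual covariance, because his calves have both records. I would approve the script once it also reports GEBV heritability, the additive share of GEBV variance, beside the correlation, each with a standard error.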